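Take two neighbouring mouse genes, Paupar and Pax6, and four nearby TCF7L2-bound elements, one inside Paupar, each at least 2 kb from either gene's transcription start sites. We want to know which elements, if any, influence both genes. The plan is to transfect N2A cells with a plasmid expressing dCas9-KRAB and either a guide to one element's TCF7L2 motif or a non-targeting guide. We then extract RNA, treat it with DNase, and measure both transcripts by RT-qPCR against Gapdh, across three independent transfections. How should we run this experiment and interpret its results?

Let's draw the locus and ask how far KRAB reaches. Could recruiting it anywhere here shift both genes and make every element look shared? It would have to act on promoters at least 2 kb away. Its chromatin marks can spread further, but strong promoter repression in a short transfection is usually concentrated within roughly a kilobase of the start site, so blanket silencing is unlikely. Our four sites also check one another, since different response patterns would argue against it.

Now we circle the element inside Paupar. Bound dCas9 could impede elongation, and altered Paupar RNA could affect Pax6. A single dCas9 well into a mammalian gene is usually a weak obstacle, so this mainly limits what we claim about mechanism.

So we run the plan as written, harvesting at about 48 to 72 hours, checking for comparable transfection, and including no-RT controls. We normalise each transcript to Gapdh and then to the non-targeting guide. An element whose targeting reproducibly changes both transcripts, in either direction, is a candidate shared regulator, while a change in one suggests gene selectivity. No change means no effect detected with that guide. A hit implicates the element, without proving that TCF7L2 binding is responsible or that both effects are direct.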